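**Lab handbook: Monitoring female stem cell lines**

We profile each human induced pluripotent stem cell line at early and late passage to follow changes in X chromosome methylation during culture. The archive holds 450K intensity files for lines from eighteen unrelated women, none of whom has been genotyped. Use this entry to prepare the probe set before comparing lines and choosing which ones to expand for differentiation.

Most people would first run the Chen 2013 exclusion lists and consider the job done. However, that polymorphic list contains no X or Y probes, so a donor's sequence variant could survive filtering and resemble a methylation difference between lines.

1. Match every exclusion list to the manifest and count unique probes per chromosome. This is the essential check, because a large overall total can hide a chromosome with no coverage.
2. Replace any polymorphism list that has zero X entries with a recent one that includes the X. Prefer one that considers the last five probe bases and the extension site, where variants interfere most.
3. Compare your losses with the expected 150–180 or so X probes at minor allele frequencies above 1%. Do not scale from the array-wide rate, which can wrongly suggest more than a thousand.
4. Count cross-reactive removals separately. Chen's cross-reactive list does cover both sex chromosomes, so merging the lists conceals the gap.
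5. Record the reference version, threshold and removals by chromosome, so that the next user knows what was screened.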